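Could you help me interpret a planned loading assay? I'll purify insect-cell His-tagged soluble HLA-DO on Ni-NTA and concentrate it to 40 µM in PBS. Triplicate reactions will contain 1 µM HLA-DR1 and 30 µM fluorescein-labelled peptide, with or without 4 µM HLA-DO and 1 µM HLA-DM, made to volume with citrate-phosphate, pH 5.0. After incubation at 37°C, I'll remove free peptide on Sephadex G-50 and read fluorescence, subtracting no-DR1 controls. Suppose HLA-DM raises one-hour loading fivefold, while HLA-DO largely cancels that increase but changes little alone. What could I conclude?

You could conclude that HLA-DO inhibits HLA-DM-catalysed peptide loading onto HLA-DR1 at pH 5.0, with little effect on spontaneous loading.

Might something else in a Ni-NTA preparation be responsible? The HLA-DO stock contributes only a tenth of the reaction volume, so its PBS adds roughly 1 mM phosphate and 15 mM salt, too little to matter in normal-strength citrate-phosphate. More tellingly, the same material goes into the reaction with HLA-DO but no HLA-DM. Anything that damaged DR1, competed for its groove, destroyed the peptide or quenched fluorescein should lower that signal too, and it barely changes. A contaminant would have to disable HLA-DM selectively, which is far less likely than HLA-DO acting on its known binding partner.

The amounts also fit. HLA-DO binds HLA-DM tightly at the surface used to engage DR1, so a fourfold molar excess should occupy most of it and return loading towards the uncatalysed level. Report the result as near-complete suppression of the fivefold HLA-DM enhancement at one hour.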